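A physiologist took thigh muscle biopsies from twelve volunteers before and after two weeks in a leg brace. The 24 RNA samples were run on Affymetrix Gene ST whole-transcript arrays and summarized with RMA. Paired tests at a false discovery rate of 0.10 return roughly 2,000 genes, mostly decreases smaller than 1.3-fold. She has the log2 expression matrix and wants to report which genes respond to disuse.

**Question 1. What should she examine before accepting these genes, and why?**

She should look for intensity-dependent skew, which can survive RMA, especially when regulation runs mostly one way. Pairing removes differences between people, but each biopsy still has its own array. Skew between time points can make steady, unchanged genes significant and could explain most of her list.

She should plot the after-minus-before difference in mean log2 expression (M) against the average (A) and add a lowess curve. A tilt, arch or S instead of a line at zero suggests artifact, particularly if her hits follow it. She should also plot each array against the reference described below.

**Question 2. How does she correct a bend?**

She removes control probe sets, leaving N rows, ranks the rows within each array, and calculates each row's rank variance over all 24 arrays. She discards the (N − 5000)/4 most variable rows, re-ranks the rest, and repeats for four rounds in total, leaving 5,000. Re-ranking is needed because strong responders displace their unchanged neighbors.

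Each probe set's reference r is its mean across arrays, trimmed by 25% at each end. For each array's values x, she computes M = x − r and A = (x + r)/2 and fits a lowess curve f(A) with span 0.25. Only the 5,000 invariant rows enter the fit, since using every gene could erase real repression. She interpolates to all rows and reruns the paired tests on x − f(A).

**Question 3. How should she judge the outcome?**

The curves should track their invariant points, the plots should flatten, and average replicate variance should fall. She should then compare the two gene lists, treating lost hits as doubtful rather than disproved. The correction requires many unchanged genes at all intensities and cannot reveal a uniform decline in every transcript.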